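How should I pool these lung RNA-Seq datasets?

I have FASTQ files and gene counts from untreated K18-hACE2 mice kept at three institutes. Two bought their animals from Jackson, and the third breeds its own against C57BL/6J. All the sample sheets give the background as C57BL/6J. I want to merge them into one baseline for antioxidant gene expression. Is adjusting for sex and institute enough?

Best answer: First establish each mouse's Nnt genotype. C57BL/6J has a deletion in this mitochondrial redox gene, but K18-hACE2 began on C57BL/6J × SJL/J, and SJL/J has it intact. An entire Jackson-derived cohort can carry the intact allele, and a backcrossed colony can remain mixed.

Gene counts won't tell you, because the deleted allele is still transcribed. Take exons 2 (retained) and 9 (deleted) from a full-length transcript, checking that your exon 9 falls inside the deletion. Use BBDuk to count exact 31-base matches in each animal's FASTQs, scoring each pair once.

Clear support for both exons means an intact allele is present. Plenty of exon 2 without exon 9 means homozygous deletion, provided that exon 2 count × the exon 9/exon 2 ratio in similarly prepared carriers × 0.5 comfortably exceeds five. Sparse reads mean unknown. Settle borderline calls and zygosity by PCR.

Then tabulate genotype by institute. Add it to your model if it varies independently. If it simply follows institute, report that your baseline cannot separate the two.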